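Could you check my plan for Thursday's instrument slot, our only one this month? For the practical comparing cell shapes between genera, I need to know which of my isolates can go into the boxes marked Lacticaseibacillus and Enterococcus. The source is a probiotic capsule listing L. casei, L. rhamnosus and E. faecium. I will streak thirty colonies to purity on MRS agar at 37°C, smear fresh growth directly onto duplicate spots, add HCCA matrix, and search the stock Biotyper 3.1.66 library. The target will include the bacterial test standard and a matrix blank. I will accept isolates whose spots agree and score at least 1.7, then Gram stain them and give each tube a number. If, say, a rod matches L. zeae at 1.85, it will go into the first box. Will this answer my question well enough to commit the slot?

A score of 1.7 is too weak to name a species confidently, but your boxes only ask for a genus. L. casei, L. rhamnosus and L. zeae have very similar protein spectra, and the library may well confuse them. All three belong to Lacticaseibacillus, however, so your rod matching L. zeae at 1.85 lands in the right box whichever of them it really is.

The age of the library deserves a moment, because it will use the name Lactobacillus, which covered many organisms now placed in separate genera. That word alone would not tell you which box to use. But you will have the species match as well, and a match within the casei group, from a capsule whose only listed rods belong to that group, leaves little room for doubt. An unlisted organism from another genus would most likely match its own relatives or fail to score.

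Direct smears can give weak spectra from thick-walled Gram-positive cells. That would mainly cost you a few identifications, which you can afford with thirty isolates and only two boxes to fill. Purification and duplicate spots make mixtures and spotting mistakes unlikely, while the standard and blank cover calibration and contaminated matrix. The Gram stain then gives an independent check, since ovoid cocci in pairs or short chains would stand out among the rods.

Could all thirty colonies turn out to be one genus? Both grow on MRS at 37°C, so the medium excludes neither. Even if one made up only a tenth of the colonies, thirty random picks would include it about 96 percent of the time, and one good isolate can be subcultured for a whole class.

I am confident that this will sort your isolates well enough for the practical, although the species names will remain uncertain. Extraction or sequencing would add work to sharpen a distinction that your numbered tubes never make. Commit Thursday's slot and run the plan as written.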